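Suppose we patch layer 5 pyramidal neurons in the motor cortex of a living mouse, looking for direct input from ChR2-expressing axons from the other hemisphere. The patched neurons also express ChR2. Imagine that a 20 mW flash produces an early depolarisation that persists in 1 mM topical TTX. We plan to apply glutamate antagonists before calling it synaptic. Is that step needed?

Yes. When only the incoming axons carry opsin, light reaches the recorded voltage through synapses. With spikes blocked, a surviving EPSP then marks a connection, and in mouse motor cortex a latency cutoff calibrated against that survival can replace drugs.

These neurons carry ChR2 themselves, so their response combines synaptic input with their own photocurrent. That photocurrent starts almost immediately and survives TTX, with or without 4-AP. Neither speed nor survival therefore demonstrates a synapse. Apply 20 mM NBQX and 30 mM AP5 topically, as planned, and count only the component they abolish as synaptic.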